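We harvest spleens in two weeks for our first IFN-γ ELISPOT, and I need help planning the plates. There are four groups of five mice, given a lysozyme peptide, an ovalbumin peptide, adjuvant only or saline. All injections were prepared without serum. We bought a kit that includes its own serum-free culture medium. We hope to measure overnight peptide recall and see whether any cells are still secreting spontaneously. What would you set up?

Plan on two media for this first run. Kit formulations may contain proteins that stimulate cells from one immunized group alone, which would look exactly like your spontaneous secretion. Serum-free injections and clean saline controls don't rule that out. The effect is only sparsely documented, so check it with your own immunogens.

1. Make base RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and normal amounts of sodium pyruvate and penicillin-streptomycin. Add no serum, albumin or serum replacement.
2. Resuspend part of every spleen in this and part in kit medium, diluting peptides in the corresponding medium. Freeze the leftover cells.
3. Seed 400,000 cells per well. For each medium, include wells without peptide and wells with 20 µg/mL irrelevant or matching peptide. Stop within 24 hours, since longer protein-free culture needs separate testing.
4. For each mouse and medium, record background and subtract it from the matching-peptide count.

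Should background appear only in kit medium while RPMI preserves recall, call it medium-dependent and analyze every group in RPMI. Should RPMI lose recall too, examine viability and a positive control. Spots that persist without peptide in both media are compatible with activation in the animal, but do not establish it.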